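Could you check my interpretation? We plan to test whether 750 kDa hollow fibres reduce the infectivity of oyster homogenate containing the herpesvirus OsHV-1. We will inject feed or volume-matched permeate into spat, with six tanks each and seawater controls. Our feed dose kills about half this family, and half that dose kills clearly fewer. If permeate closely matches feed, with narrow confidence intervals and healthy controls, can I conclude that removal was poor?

You would be inferring little change in dose from little change in outcome, which misleads when the outcome is stuck at its maximum. That is probably why, with strong OsHV-1 feeds, the roughly 5% passing a 750 kDa membrane can kill as well as the original material.

Such masking requires surplus dose, and you have none. Your feed gives intermediate mortality, and even a twofold reduction shows, so a twentyfold reduction could not go unnoticed. Closely matching mortality would indeed mean that your module removed little infectivity. Run the comparison as planned, treat tanks as the replicates, and report the difference with its interval.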